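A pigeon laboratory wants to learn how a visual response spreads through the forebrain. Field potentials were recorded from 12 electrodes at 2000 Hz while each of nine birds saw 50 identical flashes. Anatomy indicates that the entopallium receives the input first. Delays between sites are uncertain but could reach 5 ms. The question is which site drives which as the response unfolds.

Each voltage reflects delayed input from the recorded sites plus noise, with coupling that changes after the flash:

x(t) = Σ_r A_r(t)x(t−r) + e(t).

Covering 5 ms takes ten lags, hence 1,440 coefficients. Letting them drift randomly leads to the General Linear Kalman Filter, which corrects them from each prediction error.

Feeding it all flashes jointly speeds adaptation but raises variance. With so many lags and customary adaptation constants, it can fit noise and miss the driver while predicting voltages excellently. Separate fits make partly independent errors, which averaging suppresses. Therefore, filter each trial alone, starting both constants at 0.02.

Fourier transforming the model gives A(f,t) = I − Σ_r A_r(t)exp(−2πifr/2000). Normalizing each receiver's row gives squared partial directed coherence from j to k: |A_kj|²/Σ_m|A_km|². Average this across trials and your band, expecting somewhat late peaks.

These settings have limited support, so vary them. Check that the entopallium's peak summed outflow exceeds the runner-up's, with a 95% bootstrap interval across birds entirely above zero.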